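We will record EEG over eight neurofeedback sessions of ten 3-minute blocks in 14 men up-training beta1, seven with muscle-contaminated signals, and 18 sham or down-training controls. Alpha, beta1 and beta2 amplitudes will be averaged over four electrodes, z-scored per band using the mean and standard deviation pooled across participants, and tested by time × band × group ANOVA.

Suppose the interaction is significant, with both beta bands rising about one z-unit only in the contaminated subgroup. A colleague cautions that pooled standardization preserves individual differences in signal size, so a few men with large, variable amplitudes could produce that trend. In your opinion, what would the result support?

Let's follow the voltage from its source. Each electrode receives cortical activity plus activity from scalp, jaw and neck muscles. Muscle activity is broadband, contributing strongly to beta1 and beta2 and relatively little to alpha. The feedback system rewards beta1 whatever its origin, so tensing can earn rewards. Averaging four amplitudes keeps that contribution while discarding the location information that might identify it.

Next we subtract one mean and divide by one standard deviation per band. Your colleague is right that individual differences survive, but this rescaling cannot create a time trend, and a man's consistently large amplitude drops out of the within-person comparison. A few men would need large changes in the same direction over time.

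How large? For two of seven to supply a mean rise of one z-unit, each must climb about 3.5 pooled standard deviations, and one alone must climb seven. Such changes also inflate the ANOVA's error term. Unequal variances could still let an extreme case reach significance, but it would be obvious in the seven trajectories. Mere variability is unlikely to give a sustained rise across so many blocks, and even two dramatic risers would mainly change how widespread we think the effect is, leaving its likely source the same.

Finally we look at where the rise lands. It appears in untrained beta2 as much as in trained beta1, and only in men with contaminated recordings. The seven clean trainees had the same target and show no rise, which is hard to square with cortical learning.

The result would support a real increase in recorded amplitude in the contaminated subgroup, most likely from muscle activity reinforced by the feedback. It would not demonstrate learned control of cortical beta1, and pooled standardization is an unlikely explanation. We would show the individual trajectories in microvolts to make clear how many men share the rise.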